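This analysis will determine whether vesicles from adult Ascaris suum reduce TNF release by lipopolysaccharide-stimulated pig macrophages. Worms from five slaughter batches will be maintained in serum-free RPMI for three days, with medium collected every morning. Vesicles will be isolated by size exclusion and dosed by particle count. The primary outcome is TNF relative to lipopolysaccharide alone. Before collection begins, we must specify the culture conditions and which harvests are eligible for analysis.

Harvests are usually accepted after treatment with penicillin, streptomycin and amphotericin B if plates are blank and endotoxin is low, but mycoplasma can escape all these safeguards. It co-purifies with vesicles and can distort both particle dose and TNF release.

We will therefore add ciprofloxacin at 10 µg/mL to every wash and 5 µg/mL throughout culture. Each morning's harvest must pass mycoplasma PCR and plating before pooling. Positive or untested harvests will be excluded. Because drug effects on vesicles are unestablished, we will also compare activity from cultures with and without ciprofloxacin.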